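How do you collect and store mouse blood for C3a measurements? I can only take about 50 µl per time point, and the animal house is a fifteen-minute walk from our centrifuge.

Collect straight into EDTA, chill immediately and carry the tubes back on wet ice. A fifteen-minute walk is fine under those conditions. Avoid serum and heparin, because C3a continues to form after collection.

For 50 µl of blood, preload small tubes with 5 µl of 110 mM EDTA, giving 10 mM final, and correct for the dilution. I'd also add nafamostat (FUT-175) at about 50 µg/ml final to limit residual protease activity, although cold EDTA alone usually works. Take freely flowing saphenous blood and flick to mix at once. Squeezing and clotting both raise C3a, so note difficult or haemolysed bleeds and reject clotted ones. Use the same site throughout, including the last time point.

Spin at 2,000 g for ten minutes at 4°C, ideally within thirty minutes of bleeding, keeping the delay similar across groups. Expect 20 to 25 µl of plasma. Freeze single-use aliquots of 5 to 10 µl in low-binding tubes at −80°C. For long sessions, have a colleague ferry batches back.

Thaw once on ice and use a mouse C3a ELISA that detects C3a desArg, the main circulating form. Establish the dilution on spare plasma first, with zymosan-activated serum as a positive control. Include a baseline bleed, remembering that three samples already approach 10% of a 20 g mouse's blood volume.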